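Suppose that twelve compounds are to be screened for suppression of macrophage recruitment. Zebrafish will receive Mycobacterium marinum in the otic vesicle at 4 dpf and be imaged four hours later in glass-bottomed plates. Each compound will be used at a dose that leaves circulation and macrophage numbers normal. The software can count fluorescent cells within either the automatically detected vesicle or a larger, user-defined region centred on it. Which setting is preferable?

Gross toxicity, the familiar source of false hits, is already addressed by the choice of doses. The settings differ in whether a cell must cross a tissue boundary to be scored. Wherever crossing is inefficient, that requirement shrinks the untreated signal and leaves little room to detect a decrease.

The otic vesicle admits macrophages well enough for interior counts at 3 dpf. By 4 dpf, for unknown reasons, they enter less readily and accumulate nearby. Automatic outlining would therefore understate recruitment in the vehicle controls, and active compounds could be discarded as ineffective.

Choose the larger region. Define it in a pilot by plotting macrophage density outward from the wall in infected and mock-injected larvae, ending it where the curves converge. Hold that width constant throughout the screen. Export interior and surrounding counts separately, and rank compounds on the sum, less the corresponding mock mean. Reserve the vesicle-only setting for screens injected at 3 dpf.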